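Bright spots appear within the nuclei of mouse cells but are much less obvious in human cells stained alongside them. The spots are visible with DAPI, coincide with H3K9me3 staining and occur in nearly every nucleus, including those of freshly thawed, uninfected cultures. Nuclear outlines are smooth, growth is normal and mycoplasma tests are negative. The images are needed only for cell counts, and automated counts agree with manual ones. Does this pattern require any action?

No action is needed. These spots are chromocentres, a normal feature of mouse nuclei in which the major satellite repeats flanking the centromeres cluster together. The DNA is compact and AT-rich, so it stains brightly with DAPI, and it carries H3K9me3 because it is constitutive heterochromatin. Human cells organise their satellite DNA into less conspicuous domains, so the difference between species is expected.

The only practical concern for counting would be software splitting one spotted nucleus into several objects, and the agreement with manual counts shows that this is not a problem here. Counting can continue with the current staining and analysis settings.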